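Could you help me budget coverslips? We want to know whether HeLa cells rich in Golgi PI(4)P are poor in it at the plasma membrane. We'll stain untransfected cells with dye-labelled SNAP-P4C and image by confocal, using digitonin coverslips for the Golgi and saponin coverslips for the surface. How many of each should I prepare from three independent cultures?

Masking by an expressed lipid sensor is no concern, since your cells are untransfected. Before counting, though, notice that you are measuring one target in two preparations, a custom established with a different detector. Such customs may reflect the old tool's limits, and keeping them can cost information for no gain.

Here the custom comes from PI(4)P antibodies. Following it puts your Golgi and surface values in different cells, so no number of coverslips could reveal their cell-by-cell correlation.

For reasons unknown, recombinant P4C labels the Golgi, plasma membrane and endosomes together. Budget one series per culture, carrying compartment markers. Fix for 20 minutes with 4% paraformaldehyde and 0.2% glutaraldehyde prewarmed to 37°C, quench, and stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. Record both signals from every cell, and use the scatter in a pilot to set your numbers.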